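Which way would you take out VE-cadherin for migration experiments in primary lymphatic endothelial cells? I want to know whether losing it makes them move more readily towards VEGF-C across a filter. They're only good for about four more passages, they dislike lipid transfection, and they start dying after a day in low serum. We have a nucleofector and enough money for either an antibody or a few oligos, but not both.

I'd nucleofect siRNA. It fits within your remaining passages and removes the protein, whereas a blocking antibody mainly disrupts adhesion. Buy two independent CDH5 siRNAs and a non-targeting control.

1. Expand once and freeze aliquots so that repeats start at the same passage.
2. Nucleofect about 500,000 cells with 100 to 300 nM siRNA, starting from the recommended primary endothelial programme. Recover in complete medium.
3. Check protein loss by blot at 48 and 72 hours, and assay once it's well down.
4. The evening before, seed 30,000 to 50,000 viable cells on fibronectin-coated 8 µm inserts (24-well), with complete medium on both sides, to form a monolayer. Freshly dissociated or sparse controls lack junctions and may cross as readily as knockdowns.
5. Rinse and starve on the insert for just 2 to 4 hours, with basal medium plus 0.5 to 1% serum on both sides.
6. Move the inserts over that medium with or without 100 ng/mL VEGF-C. Fix at 4 to 6 hours.

Fix spare inserts at transfer to subtract earlier crossing and check control junctions with a borrowed VE-cadherin antibody. Include the no-VEGF-C wells for every siRNA, so you can separate general motility from a stronger response. Blot VEGFR3 too if you can borrow the antibody, since VE-cadherin loss can alter its signalling.

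If nucleofection kills too many cells, try a gentler programme, then lentiviral shRNA if a neighbour has it. The effect may not need junctions in these cells, which you can check by running freshly seeded inserts alongside.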